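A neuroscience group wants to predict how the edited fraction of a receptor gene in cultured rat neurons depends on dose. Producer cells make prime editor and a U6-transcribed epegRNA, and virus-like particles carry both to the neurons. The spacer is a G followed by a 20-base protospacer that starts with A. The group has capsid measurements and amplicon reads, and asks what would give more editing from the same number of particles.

Start with what reaches a neuron. Let D be particles applied per cell, u the fraction delivering their cargo, and L the number of guide-loaded editors per particle. The cell receives uDL working complexes.

In a simple model, these decay with mean lifetime τ, and each edits an available allele at rate k. Nothing replaces them, so total exposure is uDLτ. If M is the maximum editable fraction, then

E = M[1 − exp(−kuDLτ)].

At low dose, E is approximately MkuDLτ. Any loss in loading or speed therefore passes proportionally into editing. At saturating doses, or with prolonged expression, E approaches M and the loss can be hidden.

Now consider the spacer. Adding G seems sensible because it favours U6 transcription, but transcripts count only when bound to editor. An epegRNA already binds Cas9 relatively weakly. An overhanging G probably reduces L further and may reduce k by slowing target opening and nicking. These factors multiply, and the overall cost at some targets is about three- to fivefold.

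The procedure follows from this.

1. Remove the overhang. Build the native 20-mer beginning with A, and another 20-mer with G in place of that A. Confirm that the construct contributes no additional G.
2. Hold other guide features constant, and produce and concentrate these alongside the original.
3. Match D by capsid ELISA and treat replicate cultures at several doses.
4. After about three days, calculate E as indel-free, correctly edited reads over all aligned reads.
5. Select the design with the highest E below saturation, where ratios of E approximate ratios of kL.
6. To examine loading, run RT-qPCR spanning the spacer and 3′ extension and divide by particle number.

The model cannot name the winner. Transcription may depend on the first base, and experimental support comes from few targets, so the neurons must decide.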